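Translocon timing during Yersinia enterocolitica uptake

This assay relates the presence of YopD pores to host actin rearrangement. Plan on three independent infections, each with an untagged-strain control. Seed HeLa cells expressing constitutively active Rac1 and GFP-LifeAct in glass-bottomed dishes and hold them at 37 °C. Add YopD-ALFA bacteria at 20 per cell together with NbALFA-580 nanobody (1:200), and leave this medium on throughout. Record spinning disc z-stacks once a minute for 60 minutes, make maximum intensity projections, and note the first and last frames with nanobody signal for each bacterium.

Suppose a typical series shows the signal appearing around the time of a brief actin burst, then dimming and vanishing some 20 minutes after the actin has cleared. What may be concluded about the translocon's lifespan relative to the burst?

The end point is a loss of fluorescence, and a dye imaged repeatedly can fade through bleaching. Free nanobody in the medium will not reliably replenish it, because ALFA binding is very tight and the compartment eventually seals. However, a spot lasting 20 to 25 minutes receives only that many stacks, usually a modest exposure on a spinning disc. More decisively, bleaching can only shorten the apparent lifespan. It cannot make a signal persist after the actin has gone, so it cannot account for the difference seen here.

The translocon, as marked by labelled YopD, therefore appears at about the time of the actin burst and outlasts it by roughly 20 minutes, or longer if any signal was bleached. Its persistence does not require the burst to continue. For each bacterium, report the interval from first to last nanobody signal, the duration of the burst and the delay between their ends, to the nearest minute. Summarise these for each of the three infections, using the untagged controls to define background.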